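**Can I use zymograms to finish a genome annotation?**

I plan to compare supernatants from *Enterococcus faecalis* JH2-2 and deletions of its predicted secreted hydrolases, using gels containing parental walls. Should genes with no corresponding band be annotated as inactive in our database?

**Best answer**

Bands arise only where refolded enzymes visibly clear the substrate supplied. Parental walls miss JH2-2's active AtlE, which appears on autoclaved, poorly cross-linked mutant cells. Whether that reflects cross-linking or preparation and renaturation is unresolved.

Try autoclaved cells of both JH2-2 and its Δ*ponA* Δ*pbpF* Δ*pbpZ* mutant, with 72 hours of renaturation. Run unstripped and acid-stripped versions of each, since in suspension stripping benefits some hydrolases but defeats AtlE. Annotate activity where deletion and complementation confirm a band, and leave the remaining genes as “predicted hydrolase”.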